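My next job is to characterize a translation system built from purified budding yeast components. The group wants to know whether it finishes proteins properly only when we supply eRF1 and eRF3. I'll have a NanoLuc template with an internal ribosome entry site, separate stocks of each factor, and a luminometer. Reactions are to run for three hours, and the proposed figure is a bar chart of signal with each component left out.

The bar chart alone might hide the dependence. In the purified human counterpart, hours of translation without release factors give only slightly less luciferase activity, yet part of the product appears in slower, RNase-resistant bands. The likely cause is a mismatched aminoacyl-tRNA reading the empty stop codon. Not every lab gets the same result, so I need to see how our yeast mixture behaves, with a blot from the very first run.

1. I'll add an N-terminal tag to the reporter. Then I'll count codons from its stop to the next in-frame stop and to the transcript end, and multiply by 0.11 kDa. Thirty extra codons would add about 3.3 kDa, and I'll choose the gel accordingly.

2. I'll set up three reactions at our normal magnesium concentration for the full three hours. One will be complete, one will lack eRF1 and eRF3, and one will lack eEF2 to show real failure of synthesis.

3. I'll divide each between the luminometer and an anti-tag Western blot. Shifted bands can be barely visible, so I'll read each lane from top to bottom and make larger reactions if needed. A normal-sized band won't prove that all is well, since the human system still makes one without the factors. If His-tagged eEF1 warps the lanes, I can try removing it with nickel resin.

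4. I'll digest an aliquot with 0.1 μg/μl RNase A for 15 minutes at 32 °C and run it beside undigested material on a neutral-pH gel, which keeps peptidyl-tRNA intact. Loss of the upper band would indicate attached tRNA, while survival would point to an extended chain.

If omission cuts the signal sharply, the bar chart stands. If the signal survives and bands move up, I'll report the shift as the evidence of dependence. If neither changes, I'll measure peptide release directly and blot every cell-derived component, at its per-reaction amount, for both factors against standards at 1/50 of the working dose.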